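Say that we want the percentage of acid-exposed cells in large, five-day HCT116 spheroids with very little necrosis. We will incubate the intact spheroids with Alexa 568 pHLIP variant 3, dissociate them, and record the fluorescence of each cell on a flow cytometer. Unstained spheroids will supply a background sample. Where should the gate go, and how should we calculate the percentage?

The usual gate takes everything above unstained background, which wrongly assumes that all labeling reflects acid.

Write a cell's pHLIP signal as P = B + N + I, where B is background, N is nonspecific labeling, and I is acid-dependent insertion. Sections show a moderate rim, a dip at 50-100 µm, and a much brighter core. The rim signal is N, while the core signal requires I. Both push P above B, so the usual gate accepts both.

A second measurement separates them. K-pHLIP cannot insert, so its signal is K = B′ + N′, with its own background and nonspecific terms. It labels the rim about equally and leaves the core unlabeled. Thus rim cells are double-positive, and core cells carry pHLIP alone.

Incubate intact spheroids for 24 hours with 2 µM each of Alexa 568 pHLIP and Alexa 594 K-pHLIP. Confirm in sections from singly labeled spheroids, with a dead-cell stain, that only pHLIP marks a viable core. Dissociate with Accutase, compensate for spectral overlap, and report 100 × (pHLIP-positive, K-pHLIP-negative cells) / (all cells analyzed).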